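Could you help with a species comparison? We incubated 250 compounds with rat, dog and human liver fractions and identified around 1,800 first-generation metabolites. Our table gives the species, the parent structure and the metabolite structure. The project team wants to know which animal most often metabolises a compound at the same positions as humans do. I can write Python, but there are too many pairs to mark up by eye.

Most people would run RXNMapper and compare the atoms whose bonds change. Your table omits co-reactants, however, so added atoms have no source. That is probably why this mapper sometimes moves an existing carbonyl oxygen into a new hydroxyl. A false site shared by two different metabolites could make two species appear to agree.

Use maximum common substructure (MCS) alignment. Expect roughly a third as many partly correct labels and considerably more exact ones. LocalMapper is comparable to MCS. The evidence comes from one database, so keep the check in step 6.

1. Set aside chiral inversions and pairs involving several steps or simultaneous changes. Standardise charges and tautomers, count heavy atoms and test whether either structure contains the other.
2. Find glutathione conjugates first, since their bond orders may shift, and mark the atom that receives sulfur. For other additions, mark the atom gaining a neighbour, using the carboxyl carbon for carnitine conjugates.
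3. For losses, mark the departing carbon at the cut. If a heteroatom leaves, mark its retained neighbour. For hydrolysed esters, choose the carbonyl carbon, or phosphorus or sulfur in inorganic esters.
4. Treat everything else as complex. Mark the halogen-bearing carbon in oxidative dehalogenation, and hydrogen or charge changes when skeletons match. Otherwise, loosen the MCS and mark changed environments. Use both carbons for epoxide hydrolysis and the carbonyl carbon for lactone hydrolysis.
5. Include symmetry-equivalent atoms and log the rule applied. Review complex pairs most closely.
6. Hand-label about 140 random pairs, from n = 1.96²p(1−p)/e² with expected accuracy p = 0.9 and margin e = 0.05. Tally exact, partial and neighbour-only matches separately, because accepting any overlap can favour RXNMapper. Look for existing atoms mapped into added groups.

Finally, pool the sites for each compound and species. Divide the sites shared with humans by all sites seen in either species, and compare the averages for rat and dog.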